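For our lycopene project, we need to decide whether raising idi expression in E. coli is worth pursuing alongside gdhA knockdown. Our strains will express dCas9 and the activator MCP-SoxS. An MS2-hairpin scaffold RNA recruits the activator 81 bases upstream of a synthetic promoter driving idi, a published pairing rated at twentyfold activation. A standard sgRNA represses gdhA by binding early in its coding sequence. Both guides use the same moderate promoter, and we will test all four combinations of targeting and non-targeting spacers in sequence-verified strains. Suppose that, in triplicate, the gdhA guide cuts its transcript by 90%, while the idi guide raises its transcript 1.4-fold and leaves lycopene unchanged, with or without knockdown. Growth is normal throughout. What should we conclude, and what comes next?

Unchanged lycopene would count against idi only if idi had been raised substantially. You obtained 1.4-fold where twentyfold was expected, so the first thing to explain is why the activation fell short.

A bad spacer or target position is unlikely with a published pairing in sequence-verified strains. The 90% knockdown shows that dCas9 works, and normal growth argues against serious toxicity. Native idi transcript could dilute the apparent induction, or MCP-SoxS could be limiting, and neither is excluded. But the published rating also assumes that the scaffold RNA gets enough dCas9, and here it has to share.

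At first, competition seems ruled out because activation is equally weak with and without knockdown. However, your strains without knockdown still express a non-targeting sgRNA, which can occupy dCas9 just as well as the targeting one. All four combinations therefore contain the competitor. Identical promoters do not guarantee equal loading, since a scaffold RNA with an added hairpin may be less stable or assemble less efficiently than a standard sgRNA. The standard guide could take most of the dCas9, giving strong repression alongside feeble activation, which is the pattern you describe. Some labs have seen this suppression, while others have not. This is my leading explanation, though I hold it with only moderate confidence.

It remains possible that idi simply does not limit lycopene production in your strain. That would explain the flat product level, but it would not explain the weak transcript response, and such a small increase could easily leave lycopene unchanged even if a large one would help. I am confident that you should regard idi as untested, both alone and alongside gdhA knockdown.

Next, remove the standard sgRNA cassette entirely and measure idi transcript with targeting and non-targeting scaffold RNAs, beside your existing strains. If activation returns, lower sgRNA expression until useful activation and repression coexist, then repeat the four-way lycopene comparison. If it does not, drive idi from an inducible promoter for that comparison. Keep idi in the project until you have seen what a large, verified increase does.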